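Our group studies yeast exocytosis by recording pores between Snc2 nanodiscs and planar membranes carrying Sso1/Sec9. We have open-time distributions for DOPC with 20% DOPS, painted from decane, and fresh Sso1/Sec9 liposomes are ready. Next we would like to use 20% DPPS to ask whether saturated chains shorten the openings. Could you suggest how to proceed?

Suspend your lipids in water, at 30 mM total, because decane dissolves too little DPPS for reliable painting, and DOPS cannot reproduce its packing. Dry 5 µL, premixed with 1 µL of Sso1/Sec9 liposomes, onto the aperture under vacuum for 60 minutes. Fill the mounted cup with buffer and press on top to open the blocked hole. Add cis buffer, reseal by brushing on decane alone, and wash away loose material.

Yeast SNAREs need validating with this procedure, so first confirm that identically dried DOPS controls still give pores.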